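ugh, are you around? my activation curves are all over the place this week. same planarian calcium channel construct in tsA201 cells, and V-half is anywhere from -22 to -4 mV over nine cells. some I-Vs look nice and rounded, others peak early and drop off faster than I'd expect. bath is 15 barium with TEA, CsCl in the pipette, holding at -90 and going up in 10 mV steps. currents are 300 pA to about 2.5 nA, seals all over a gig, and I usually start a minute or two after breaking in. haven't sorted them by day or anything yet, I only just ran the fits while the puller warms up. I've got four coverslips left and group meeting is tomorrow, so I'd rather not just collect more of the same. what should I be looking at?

My best bet is series resistance. At 2.5 nA, 8 megohms uncompensated gives a 20 mV error, versus about 2 mV at 300 pA. That makes big cells activate abruptly and peak early, and could cover your whole spread. Before using a coverslip, plot V-half against peak current for the nine cells, or against current times uncompensated resistance if you logged it. Mark the points by day too.

1. If the big currents have the most negative V-halves and steepest slopes, it's very likely series resistance. Use 2 to 3 megohm pipettes, compensate 70 to 80%, and aim for 300 pA to 1 nA, with residual error under about 3 mV. Pick small, isolated cells, dimmer ones if you have GFP, since coupled cells clamp badly. Delayed onsets or notches in the raw traces are another giveaway.

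2. If size doesn't explain it, suspect timing. A minute or two is early, while gating can still be shifting and cesium is still washing in. Leftover outward current can also steepen the falling limb. Start at five minutes and repeat at eight to see whether it has settled.

3. If the values group by day, or V-half and reversal move together, suspect a voltage offset or the bath. Rechloride the wires, check the bridge, use fresh solution, and check the offset after each cell. More than 2 or 3 mV of drift needs fixing.

Also glance at the fitted reversal potentials, because a poor estimate drags V-half with it. Refit without the most positive points if outward current contaminates them.

If none of that fits, repeat a fixed step to +10 mV, since a current that shrinks with each pulse makes an ascending I-V peak early. That's usually rundown or accumulated inactivation. In the rare case that it survives longer rests but disappears in calcium, try 50 ms at -200 mV immediately before each step, watching the leak. This steadies barium currents in Trichoplax CaV2 but may not carry over, so keep it only if the decline stops.

Use the first coverslip for a direct test: after five minutes, record one large-current cell with compensation off, on, then off again. If the curve moves positive and broadens with compensation, then goes back, use the other three for modest, well-compensated currents. If patching goes badly, that plot and two contrasting trace families are plenty for tomorrow. Just hold off on quoting a pooled V-half.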